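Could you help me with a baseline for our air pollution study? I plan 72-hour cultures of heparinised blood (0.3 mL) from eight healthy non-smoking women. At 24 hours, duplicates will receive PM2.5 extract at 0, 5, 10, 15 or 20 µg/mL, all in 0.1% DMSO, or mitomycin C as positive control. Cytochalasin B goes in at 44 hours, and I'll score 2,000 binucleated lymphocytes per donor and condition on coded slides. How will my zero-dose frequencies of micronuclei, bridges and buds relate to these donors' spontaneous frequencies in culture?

Your zero-dose cultures differ from untreated ones only in spending 48 hours in 0.1% DMSO, so the question is whether the solvent adds chromosome damage. To do so appreciably, it would have to break chromosomes, disturb the spindle or stress the cells at about 14 mM. DMSO is essentially non-genotoxic at that level, which is a tenth of the usual 1% ceiling for organic solvents in this assay. Its toxicity to lymphocytes becomes a concern at around a percent and above.

The events you score will therefore come from the donors' existing lesions and ordinary errors of division in culture. As a rough guide, expect 5–20 micronuclei per 1,000 binucleated cells, tending higher in older women, and zero to a few bridges and buds. With 2,000 cells scored, a count of 20 carries sampling error of about ±4–5, and the rarer endpoints will be proportionally noisier.

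Your zero-dose frequencies should match these donors' spontaneous frequencies within counting error, and each woman's values are the right baseline for her PM2.5 cultures.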